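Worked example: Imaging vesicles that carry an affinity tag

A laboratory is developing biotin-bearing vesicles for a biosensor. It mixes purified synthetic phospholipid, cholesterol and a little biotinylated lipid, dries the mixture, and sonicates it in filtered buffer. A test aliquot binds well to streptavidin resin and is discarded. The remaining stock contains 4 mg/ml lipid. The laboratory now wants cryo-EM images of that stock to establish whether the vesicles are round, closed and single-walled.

The preparation a specimen needs depends on what could have entered it. When tagged vesicles are obtained by sonicating cells, they begin among thousands of other components, and proteolytic release from a resin adds another. Such eluates may give poor contrast despite thorough washing, probably because small contaminants remain in the ice. They should be passed through a size-exclusion column and frozen from the void fraction.

Here, sonication and an affinity tag make the procedure sound similar, but every ingredient is a defined lipid or buffer component. The only material that touched resin was thrown away. The stock consequently contains no cellular protein or protease for a column to separate, and direct vitrification is appropriate.

Place about 3 µl on a freshly glow-discharged holey carbon grid in a humid chamber, blot for a few seconds, and plunge into liquid ethane. Adjust the blotting until the ice accommodates the vesicles without flattening them. Record fields from several grid squares, and score the shape, closure and number of bilayers of each vesicle.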